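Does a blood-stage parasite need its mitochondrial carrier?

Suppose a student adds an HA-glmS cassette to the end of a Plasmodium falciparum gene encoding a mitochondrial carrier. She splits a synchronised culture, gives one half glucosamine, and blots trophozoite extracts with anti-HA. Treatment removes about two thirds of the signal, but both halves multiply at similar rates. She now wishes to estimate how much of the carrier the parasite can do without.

The estimate requires the unmodified parent. Inserting the cassette can change expression even without glucosamine, and anti-HA cannot detect the change because the parent lacks the epitope. If insertion tripled expression, removing two thirds would merely restore the normal amount. Little is known about the frequency, size or direction of such shifts across loci, so each line needs its own measurement.

1. Culture the parent and independent tagged clones, each with and without glucosamine, in at least three biological replicates. Match harvests by developmental stage, since editing may alter cycle length.

2. Measure the carrier in every arm with an assay that does not rely on the tag. Everything else depends on this step. A native antibody or targeted mass spectrometry is best. Failing that, use RT-qPCR within the unaltered coding region, correct for primer efficiency, and state that RNA is only a proxy for protein.

3. Normalise to a loading control or reference gene, and report three ratios with their uncertainty:
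   - The baseline is B = untreated tagged / untreated parent.
   - The fraction remaining is r = treated tagged / untreated tagged.
   - The residual relative to wild type is W = B × r, so depletion is 100 × (1 − W) percent.

4. Verify that glucosamine changes neither expression nor growth in the parent, and that anti-HA and the native protein assay agree on r.

5. Follow growth in all four arms, preferably for three cycles or more, because phenotypes can lag behind changes in RNA.

6. Read the growth curves against the ratios. When B is near one, the within-line comparison stands. When B is high, a defect in untreated clones that eases with glucosamine suggests overexpression. When W is near one, normal growth says little, and stronger depletion or conditional deletion is needed. Even normal growth at low W does not prove the carrier dispensable.

The student's original blot establishes only that the switch responds.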